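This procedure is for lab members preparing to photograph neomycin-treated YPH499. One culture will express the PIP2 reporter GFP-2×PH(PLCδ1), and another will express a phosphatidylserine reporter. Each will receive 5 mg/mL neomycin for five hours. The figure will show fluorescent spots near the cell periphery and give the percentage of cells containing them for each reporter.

Use the ordinary reporter strains. Lowering PIP2 matters when you are testing whether neomycin takes the probe off the membrane, an effect that normal cells fail to show. This figure concerns spots, which appear with both reporters in unsensitized cells.

1. Grow both strains to exponential phase in the same medium, because the carbon source affects neomycin toxicity.
2. Divide each culture between neomycin and vehicle for the five hours. The vehicle half reveals any background spots.
3. Add propidium iodide before mounting, so that dead cells can be tallied separately.
4. Collect short z-stacks with fixed settings for each reporter, since a single plane can miss spots.
5. Define a spot in advance and score coded images, which keeps expectations out of the count.
6. Divide spot-bearing live cells by all live cells scored, and compare with the matching vehicle sample to isolate the treatment's contribution.
7. Call the spots "apparently membrane-associated," because position alone does not identify them.

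Assemble the figure directly from these images.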